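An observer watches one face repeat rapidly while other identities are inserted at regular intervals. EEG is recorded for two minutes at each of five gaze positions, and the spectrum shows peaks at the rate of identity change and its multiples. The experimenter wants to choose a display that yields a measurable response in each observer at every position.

Detection requires z = (target amplitude − noise mean)/noise SD to exceed 1.64. Shrinking faces weakens the identity signal while background noise remains, so the pass probability p falls. Five independent tests would all pass with probability p^5. At 3°, p is roughly 0.6, giving 8%. Because a person's results are correlated, expect somewhat more, about one adult in seven. Fixation differences do not evidently vanish in return. Therefore, make faces at least 6.7° tall, where p plateaus just under 0.9. If limited to one position, tentatively choose just below the nasion.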